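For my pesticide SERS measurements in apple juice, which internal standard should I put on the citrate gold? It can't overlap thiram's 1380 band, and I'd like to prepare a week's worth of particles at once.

I'd use 4-mercaptobenzonitrile. Its thiol anchors it to gold, and its nitrile band near 2225 cm⁻¹ is well clear of thiram and juice signals. Its strong ring bands, near 1075 and 1585 cm⁻¹, also miss 1380. The electron-withdrawing nitrile helps preserve the negative charge that keeps citrate gold dispersed, whereas thiophenols with donating para groups (amino, hydroxy, methoxy) can aggregate it, at least at high coverage.

Keep coverage well below a monolayer, because thiram needs bare gold. Start at about 0.1 µM final, adding 10 µL of 10 µM ethanolic stock per mL of colloid while mixing, and leave it for an hour. Compare 0.03, 0.1 and 0.3 µM, and choose the lowest that gives a clear nitrile band alongside your highest thiram standard.

Store the week's batch unaggregated, dark and at 4 °C, adding any aggregating salt only at measurement and reading after a fixed delay. During the first week, check the absorbance spectrum and a mid-range thiram control daily, and remake the batch if the ratio drifts more than about 10 to 15%. Calibrate the 1380/2225 area ratio in spiked blank juice prepared like your samples, since the standard won't fully correct for juice components competing for the surface.

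If your spectrometer doesn't reach 2225 cm⁻¹, use 4-chlorothiophenol and its band near 1065 to 1085 cm⁻¹, checking it against a juice blank. Avoid 4-mercaptobenzoic acid, whose carboxylate band can overlap 1380.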